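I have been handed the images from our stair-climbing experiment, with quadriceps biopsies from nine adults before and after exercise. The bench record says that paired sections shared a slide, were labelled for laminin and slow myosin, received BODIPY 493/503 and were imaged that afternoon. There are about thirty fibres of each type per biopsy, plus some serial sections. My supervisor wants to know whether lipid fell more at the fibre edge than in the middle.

My instinct is to divide each fibre into two zones and compare their losses. Is there any reason not to? I would hesitate if the lipid stain were Oil Red O, which weights the signal towards the edge and can conceal a central fall. I would then want another stain or electron microscopy. These sections received BODIPY, so that concern does not apply, and I can analyse the images as they are.

1. I will copy the excitation and emission settings into the methods. Imaging on the day of staining means that droplets had little time to fade.
2. I will outline fibres from the laminin channel and classify them by myosin labelling.
3. I will draw a band 2 µm deep inside each outline and call the remainder the centre. Repeating this at 5 µm will show whether the answer depends on my boundary.
4. With uniform thresholds, I will calculate 100 × stained area / region area. Droplet density and size will tell me whether droplets became fewer or smaller.
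5. I will use all the suitable fibres. Thirty comfortably exceeds the starting minimum of 13 per type per biopsy, and repeated subsampling will show how stable the means are.
6. I will match fibres across the serial sections and calculate their coefficient of variation as 100 × SD / mean. Any effect I report should exceed it.
7. For each fibre type, I will test the region-by-time interaction, accounting for repeated measurements within each person.

If the interaction shows a larger loss at the edge, I will report that. If it does not, I will give both changes with confidence intervals. I will name the dye, as no stain is proven free of bias, but nothing here calls for restaining before I answer the question.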